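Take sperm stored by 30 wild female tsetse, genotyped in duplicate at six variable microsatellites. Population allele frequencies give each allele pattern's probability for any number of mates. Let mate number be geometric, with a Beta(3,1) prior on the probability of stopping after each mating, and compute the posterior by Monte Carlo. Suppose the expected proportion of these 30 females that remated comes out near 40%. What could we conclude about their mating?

A mating reaches the final estimate only if sperm is transferred, stored, extracted and amplified. Failed transfers and very minor contributions disappear along the way, lowering the estimate. Shared alleles also hide males, but the likelihood already allows for that.

Maternal DNA could enter at dissection and mimic another mate. It would have to yield reproducible peaks against abundant sperm DNA, which is unlikely with cleanly isolated sperm and can be checked against the female's genotype.

At the last step, the prior might outweigh a sample of only 30. However, Beta(3,1) carries roughly the weight of four stop-or-continue decisions and favours 25% remating, while these females supply upwards of 40 decisions. It could dominate only if the genotypes barely distinguished one male from two, whereas six variable loci usually distinguish them well. A flat prior would probably raise the estimate by only a few percentage points.

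Remating was therefore common, with about 12 of these 30 females storing sperm from at least two males. The figure is driven by the genotypes and is somewhat conservative for actual copulations. For the wider population, it suggests roughly 25–55%, and it does not establish which males sire the offspring.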